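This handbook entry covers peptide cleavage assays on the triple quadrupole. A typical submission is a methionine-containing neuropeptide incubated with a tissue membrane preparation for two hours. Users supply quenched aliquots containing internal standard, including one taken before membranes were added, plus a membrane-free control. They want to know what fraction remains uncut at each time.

Most people begin by optimizing one transition for the parent and plotting its decline. That transition misses oxidized, uncut peptide, which may make up almost half the material by the end.

1. Acquire full scans of both ends of the series, because existing transitions cannot reveal unexpected forms or cleavage products.
2. Create transitions for every oxidized full-length form. Raise the precursor by 15.999/z per oxygen, where z is its charge. Product ions shift only if they retain the added oxygen. Widen the retention windows, as sulfoxides generally elute sooner.
3. Determine responses relative to the parent using an oxidized standard, since fragmentation efficiencies can differ.
4. Measure all forms in every aliquot. Membranes may affect oxidation, so the membrane-free control is no substitute.
5. Divide each area by its relative response, add the results, and divide by the internal standard area. This value over its starting value is the fraction uncut.
6. Attribute losses to proteolysis when cleavage products grow. Otherwise, investigate adsorption or further modifications. Claim resistance only if a known substrate was cleaved.
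7. Tabulate oxidation separately, because uncut peptide is not necessarily active.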